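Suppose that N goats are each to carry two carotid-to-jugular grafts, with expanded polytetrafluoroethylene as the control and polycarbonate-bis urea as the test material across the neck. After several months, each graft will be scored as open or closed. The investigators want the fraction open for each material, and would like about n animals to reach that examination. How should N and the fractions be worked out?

Setting N = n assumes that everyone finishes. In this goat model, however, some animals need euthanasia within about a month, with both jugulars narrowed and the brain swollen. Each loss removes two grafts.

With loss fraction p, about N(1 − p) goats finish, giving N = n/(1 − p). Scoring only those survivors can overstate the fraction open, so examine the brain, jugulars and junctions after early deaths and include those grafts.

Because outcomes vary between laboratories, p must come from your own first goats. Agree on humane endpoints, scan both jugulars by Doppler before surgery and weekly, and observe daily for neurological signs such as head pressing or seizures. Any sign, or narrowing on both sides, demands urgent veterinary review. Then try one randomized graft per remaining goat, sparing the opposite jugular and still monitoring, since the benefit is unconfirmed. Reserve the enlarged N for when two grafts are unavoidable.

A student asks, "Do we actually know why the brain swells?"

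The cause is unsettled. Obstructed drainage of the head is likeliest, but two shunts might instead do harm by diverting arterial blood. So keep up the daily observation even when both veins look open.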